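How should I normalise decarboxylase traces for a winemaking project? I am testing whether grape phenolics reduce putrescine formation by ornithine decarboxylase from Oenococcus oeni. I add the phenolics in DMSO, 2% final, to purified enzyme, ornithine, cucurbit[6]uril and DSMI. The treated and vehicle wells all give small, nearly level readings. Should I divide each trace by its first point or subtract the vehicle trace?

Repeat the experiment with no more than about 0.005% DMSO at the detection step, because neither calculation will rescue these traces. DMSO is itself a guest for cucurbit[6]uril and drives out the dye. Roughly 0.056% halves the signal, and 2% leaves only a few percent. Your enzyme could be fully active with almost nothing left to dim.

Water-soluble phenolics can go straight into the assay from aqueous stocks. With the others, run the reaction separately and read timed aliquots promptly after dilution into the reporter. Divide your solvent percentage by the limit to get the minimum dilution, here 400-fold. That may put putrescine below detection, so use stronger stocks if you can and test standards containing the same ornithine and solvent. If sensitivity is inadequate, consider fluorogenic derivatisation with DAB, which is reported to tolerate nearly 3% DMSO at detection.

These tolerances come from sparse evidence, so run a solvent series in your own buffer. Also test every phenolic without enzyme. Trust a steady trace as inhibition only when it starts bright and a putrescine spike still lowers it normally.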